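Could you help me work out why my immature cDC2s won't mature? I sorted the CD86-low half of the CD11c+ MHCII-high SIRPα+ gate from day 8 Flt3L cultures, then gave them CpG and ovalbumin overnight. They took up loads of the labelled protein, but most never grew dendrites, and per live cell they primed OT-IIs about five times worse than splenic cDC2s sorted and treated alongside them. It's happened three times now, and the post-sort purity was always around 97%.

I suspect most of those cells are CD115+ CX3CR1+ precursors rather than immature cDC2s. They can fill about half that gate in Flt3L cultures, and choosing CD86-low cells enriches them. Heavy uptake, few dendrites and weak priming all fit, and 97% purity only shows that you recovered what you gated. Some can become cDC2s, but don't count on overnight CpG converting them once sorted.

Before sorting again, stain an unstimulated culture for CD115, CX3CR1 and CD83 alongside your panel, with fluorescence-minus-one controls. Keep cells cold, since CD115 is labile. If precursors dominate your gate, exclude B220+ cells, select cells negative for both CD115 and CX3CR1, and drop the CD86 cut. The CD83-negative cells within that gate are your immature cDC2s, and may be scarce. Harvest without scraping, too.

If they really are cDC2s, the stimulus or culture conditions are the next suspects. Compare 1 µM CpG 1826 with 100 ng/mL LPS and medium alone, keeping Flt3L present overnight. Judge maturation by CD86, CD40 and CCR7, which are more reliable than dendrites. A response to LPS alone points to weak CpG responsiveness.

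Add a titration of OVA 323-339 peptide to the next OT-II assay, since rescue at low doses would implicate antigen processing. If clean cultured cDC2s still lag, use splenic ones for the priming work.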